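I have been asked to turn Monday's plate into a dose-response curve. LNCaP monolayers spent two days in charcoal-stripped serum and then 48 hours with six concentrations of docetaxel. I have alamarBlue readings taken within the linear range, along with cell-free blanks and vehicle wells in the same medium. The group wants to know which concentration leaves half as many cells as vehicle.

Can I let fluorescence stand for cell number here? I would hesitate with abiraterone acetate or enzalutamide, which can make androgen-deprived monolayers reduce more dye per cell, lifting the signal while DNA stays flat. Those drugs would call for DNA measurements or counts. This plate received only docetaxel, however, and with that drug fluorescence and DNA fall together. The ordinary analysis will do. I will subtract the blanks, divide each dose by the stripped-serum vehicle, fit the curve and report the concentration at which it crosses 50%.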